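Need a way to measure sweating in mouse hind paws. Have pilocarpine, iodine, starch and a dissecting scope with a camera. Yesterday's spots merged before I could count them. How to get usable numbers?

Film the paw and count the spots before they merge. Take a picture every 15 to 30 seconds from the injection onward, then choose one early time point in a pilot and use it for every mouse.

Anesthetize the mouse, keep it on a warm pad, and tape the paw sole up. Clean and dry it, paint on 2% iodine in ethanol, and let that dry completely. Brush on a very thin coat of starch in castor or mineral oil, about 0.5 to 1 g per ml. The oil keeps droplets separate, whereas dry starch or a damp paw lets them spread.

Inject pilocarpine only once you are in focus. Around 1 to 2 mg/kg subcutaneously is a reasonable start, and spots usually appear within a few minutes. If they merge too quickly, halve the dose. Watch for heavy salivation or labored breathing.

Count the same pads in each animal, blinded, using Fiji, and average the paws to give one value per mouse. Stepping backward through the frames resolves most merged spots. Spot number reflects active glands, while stained area over time gives a rough measure of output. Keep the anesthetic, temperature and lighting constant.

If crowding still defeats you, take a silicone dental impression of the freshly dried paw. Each droplet leaves a pit that you can count later.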